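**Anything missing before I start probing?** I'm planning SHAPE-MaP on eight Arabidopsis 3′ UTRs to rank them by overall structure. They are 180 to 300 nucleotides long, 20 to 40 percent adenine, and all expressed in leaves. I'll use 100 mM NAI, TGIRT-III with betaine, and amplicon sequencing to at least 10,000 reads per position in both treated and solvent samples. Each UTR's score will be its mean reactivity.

**Best answer:** Coverage is what people usually query, but yours is ten times the 1,000-read minimum.

Look instead at the score, which averages over a mixture whose proportions change between samples. If the parts of a mixture are detected unequally, its average shifts with the recipe even when nothing else differs. Your adenine content varies twofold, so faint detection of that base would push the richest UTRs toward the "most structured" end.

That is a real possibility. Adenine, usually a strong SHAPE responder, can give the smallest mutation increase when NAI is combined with TGIRT-III. Assume so for now, though the evidence comes from one protocol, and don't take low adenine signal as proof of pairing.

Before normalizing, calculate treated-minus-control rates and divide adenine's mean by that of the other bases in each replicate. Then score all eight UTRs again without adenines. Wherever two swap places, leave their order unresolved.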